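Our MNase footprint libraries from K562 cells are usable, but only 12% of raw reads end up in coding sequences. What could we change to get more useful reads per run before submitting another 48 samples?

Better rRNA depletion is your likeliest gain. First classify existing reads as adapter dimers, rRNA, tRNA or mRNA, then fix the biggest loss.

1. For rRNA, design biotinylated antisense oligos against your 10–20 most abundant fragments and subtract them before PCR. Standard kits often miss these.
2. For tRNA, pellet ribosomes through sucrose and tighten the gel cut to about 28–35 nt.
3. For dimers or short inserts, gel-purify the final library and remove unused linker before reverse transcription.
4. For unmapped reads, check adapter and UMI trimming.

Test changes on two split lysates before committing all 48. If those libraries are already made, try Cas9 depletion (DASH) on the pool. Otherwise, sequence deeper if duplication is low, since 12% is workable for Ribo-seq.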